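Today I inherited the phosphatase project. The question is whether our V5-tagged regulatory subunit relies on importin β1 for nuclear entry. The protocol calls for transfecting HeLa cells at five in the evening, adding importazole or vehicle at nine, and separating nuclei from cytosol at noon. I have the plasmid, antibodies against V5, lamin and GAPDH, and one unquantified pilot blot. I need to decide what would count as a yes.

My instinct is to look for signal leaving one lane and turning up in the other. That assumes a constant pool, though, and three hours of this drug can shrink the pool of a transiently expressed protein. I could see the cytosol fade despite a real block, or mistake lower expression for failed import.

So I need one more plasmid, encoding a non-nuclear V5 protein under the same promoter and treated identically. Its cytosolic loss will estimate the overall decline, and its nuclear trace will show me background.

After confirming clean fractions, I will normalize nuclear V5 to lamin and cytosolic V5 to GAPDH. Then I will take drug over vehicle for each compartment and divide the nuclear result by the cytosolic one. A yes means a quotient consistently below one across at least three independent experiments, a nuclear band clear of background, and no similar nuclear loss for the control.

Reports of the decline are limited and inconsistent, and the control might turn over differently from our subunit. I will therefore also compare unfractionated samples of each under both treatments.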